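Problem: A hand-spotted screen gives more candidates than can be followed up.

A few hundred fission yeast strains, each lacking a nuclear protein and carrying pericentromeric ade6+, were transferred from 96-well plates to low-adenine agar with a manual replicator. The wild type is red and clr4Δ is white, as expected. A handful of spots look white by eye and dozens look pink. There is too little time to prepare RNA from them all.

Likely cause: Intermediate colour enriches poorly for silencing defects, whether strains are transferred by hand or by robot. It is possible that many deletions affect pigment alone. Strong defects show up in either readout, but intermediate growth without adenine yields a severalfold higher share of known silencing genes.

Remedy: Spot four replicates on PMG containing all required supplements except adenine. Include wild type, clr4Δ and sir2Δ, and use a supplemented plate to identify sickly strains. Incubate at 32°C for about five days, until sir2Δ is distinguishable from wild type.

Rate growth from 1 to 4, meaning strong, intermediate, marginally above wild type and wild type. Advance all spots rated 1 or 2. Do not shorten the list by demanding paleness as well, and do not save RNA preparations for pink spots.

Check: This cutoff has not been widely tested. Count known silencing genes as a proportion of each class in both readouts, and extend the list until they stop appearing. If an expected mutant is absent, test by PCR whether its gene was actually deleted.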